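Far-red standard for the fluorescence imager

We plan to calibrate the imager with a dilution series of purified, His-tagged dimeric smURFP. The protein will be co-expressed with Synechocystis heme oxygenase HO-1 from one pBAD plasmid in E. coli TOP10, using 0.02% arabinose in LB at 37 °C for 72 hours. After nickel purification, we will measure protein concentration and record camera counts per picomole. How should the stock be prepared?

The number to notice is 0.02% arabinose. At that induction, as few as about a fifth of smURFP chains may carry biliverdin, even with HO-1 present. Empty chains count as protein but give no far-red signal, so they lower the counts per picomole.

1. Grow two small cultures, one at 0.02% arabinose and one at 0.002%. This is the change that matters most, since the lower dose can bring loading to around nine chains in ten. Those figures lack replication, so check the gain before growing a large batch.

2. Purify both and record protein yield and A642/A280. The ratio compares chromophore with protein and ranks the preparations by loading. Yield needs measuring because weaker induction should give less protein, by an amount that is not established.

3. Scale up at 0.002% if the ratio improves and the yield covers the dilution series.

4. To fill nearly every site, shake 40 µM of the weakly induced, purified protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum for 24 hours at 37 °C. Both sites of a dimer can fill, so half loading is no ceiling. Start from weakly induced material because it is unknown whether this treatment rescues a poorly loaded batch.

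5. Repurify on nickel resin. Free biliverdin and serum proteins would otherwise distort the absorbance and concentration readings.

6. Measure the loaded fraction by intact-protein LC-MS. A calibration per picomole needs the actual fraction, and the absorbance ratio is only relative.

For a standard in which nearly every chain must count, allow the extra day for steps 4 and 5, and write the measured loading on the tube.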